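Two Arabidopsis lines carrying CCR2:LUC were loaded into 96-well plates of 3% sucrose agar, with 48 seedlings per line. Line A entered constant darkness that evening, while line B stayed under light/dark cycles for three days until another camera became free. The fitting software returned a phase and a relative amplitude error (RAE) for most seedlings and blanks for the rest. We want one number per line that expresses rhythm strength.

Line B spent three more cycles in the wells. Such cycles can progressively damp rhythms in subsequent darkness and delay phase by about an hour each. The observed difference therefore combines a line effect with a waiting effect, and these data cannot separate them.

Now follow a damped trace through the software. As its oscillation sinks toward the noise, RAE, the amplitude's uncertainty divided by the amplitude, rises toward 1. Eventually the fit fails and the seedling vanishes from the average. After three cycles, something like a quarter may vanish, leaving the stronger seedlings to represent the line.

To restore them, give each failure the limiting value of 1. With N seedlings, F failures and fitted RAEs summing to S, the mean changes from S / (N − F) to (S + F) / N. Higher means weaker. Report 100F / N as the failure percentage.

This repairs the average, but removing the waiting effect requires a new run. Entrain both lines on growth plates, transfer them late on day six, and record from that dusk.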